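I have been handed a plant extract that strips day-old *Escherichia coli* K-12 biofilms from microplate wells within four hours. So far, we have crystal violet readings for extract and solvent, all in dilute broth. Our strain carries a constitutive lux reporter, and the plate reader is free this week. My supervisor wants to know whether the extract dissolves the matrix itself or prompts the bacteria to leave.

I need cells that are attached but reversibly switched off. My first thought is sodium azide at a preservative dose, 0.02–0.2%, but established *Salmonella* biofilms can need about 6% (w/v) for 2 hours, at least thirty times more. If I underdose, the cells could still respond, and I would wrongly credit the extract with dissolving matrix. That figure has only narrow support, so finding the dose for my organism matters most.

First, I will prepare azide in my assay broth, where 6% is 0.60 g made up to 10 mL. That amount could kill, so I will weigh it in the fume hood.

Next, I will replace the medium on established biofilms with 0.5–10% azide, include azide-free wells, and read luminescence every 15 minutes overnight. I want the lowest dose and shortest exposure that reach background and hold it for the whole assay.

After that pretreatment, I will set up extract and solvent wells, each with and without azide. Inhibition is reversible, so the azide groups must stay at full strength. I will incubate for 2 and 4 hours, watching a parallel plate to confirm that they stay dark with extract present.

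Then I will wash out the azide before any acidic step, stain with crystal violet, and subtract blanks. Percent remaining is 100 × extract absorbance / matched solvent absorbance.

Azide alone must leave the biomass intact. If dispersal stops under azide and returns after removal, the extract probably needs active cells. If it continues in dark wells, direct action is more likely. If neither group disperses, I must check viability and try the extract on biofilms that never met azide.

Light is only a proxy for ATP, and recovery does not mean every cell survived. I will add viable counts and an equimolar salt control, which is 5.4% sodium chloride for 6% azide.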